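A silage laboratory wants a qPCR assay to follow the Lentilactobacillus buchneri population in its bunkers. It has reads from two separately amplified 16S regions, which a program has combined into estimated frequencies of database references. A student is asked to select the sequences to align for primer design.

**Why might the combined output mislead primer design?**

The program fits read counts, so regional PCR bias and sequencing errors can add references absent from the silage.

**What should the student compare?**

She should reconstruct the community jointly and from each region, using identical settings. Each time, she divides every L. buchneri group's frequency equally among its indistinguishable references, normalizes within the species to get p, and calculates ambiguity, exp(−Σ p ln p).

**Which sequences enter the alignment?**

She provisionally uses the least ambiguous run's candidates, checking them against both regions' reads because narrower need not mean correct.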